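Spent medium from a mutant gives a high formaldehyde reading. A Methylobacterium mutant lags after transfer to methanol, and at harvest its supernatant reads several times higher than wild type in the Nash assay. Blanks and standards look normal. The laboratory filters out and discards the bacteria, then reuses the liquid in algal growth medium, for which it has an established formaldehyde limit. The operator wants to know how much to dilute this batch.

Use the supernatant result to set the dilution. The algae will receive only the filtered liquid, so the assay already measures the relevant pool.

A high external reading becomes misleading when it is used to argue that formaldehyde has built up inside bacteria and caused their lag. Leaky cells can produce that reading while remaining viable and internally normal, which is why that question calls for pellet lysates and colony counts. Here the bacteria are discarded, and their contents would not change the decision.

Assay the filtrate in triplicate shortly before use, reading at 412 nm against fresh standards prepared in unused medium. Dilute any sample that exceeds the standard range and correct for that dilution. Confirm that a known formaldehyde spike is recovered.

With formaldehyde-free diluent, the minimum dilution factor is the measured concentration divided by the permitted concentration. For example, filtrate at four times the limit needs at least three volumes of diluent per volume of filtrate. Add the laboratory's usual margin, verify the blend with the same assay, and proceed.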